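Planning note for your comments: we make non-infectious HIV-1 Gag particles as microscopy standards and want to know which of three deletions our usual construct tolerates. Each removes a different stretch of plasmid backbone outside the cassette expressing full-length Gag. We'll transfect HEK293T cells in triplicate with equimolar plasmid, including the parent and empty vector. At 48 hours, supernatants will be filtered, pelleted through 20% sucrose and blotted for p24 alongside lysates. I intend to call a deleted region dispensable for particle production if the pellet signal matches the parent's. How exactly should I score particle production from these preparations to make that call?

The deletions lie outside the expression cassette, so all four constructs should make the same Gag protein. They could change how much is made, for example by removing an SV40 origin that functions in HEK293T cells, but they are unlikely to change how it assembles. Since Gag alone supplies no viral protease, the p24 antibody should detect the precursor at about 55 kDa, and that is the band to quantify.

Could pellet signal come from something other than particles? Filtration removes cells and large debris. Free Gag sediments at a few Svedbergs, compared with hundreds for a particle, so little should cross the cushion. Vesicles can carry some Gag through, but with identical protein and cells there is little reason for that share to differ between constructs. Equimolar transfection also matches template input, and the accompanying differences in DNA mass should matter little for modest deletions.

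Measurement is the tighter limit. With 20% variation between replicates, triplicates give a 95% interval of roughly 1.5-fold in either direction on the ratio to parent. They can exclude a twofold loss, but not a 20% loss. A saturated blot could conceal even the larger one.

The plan is very likely sound as it stands. Load pellet material from equal volumes of equivalent cultures, subtract the empty vector background at 55 kDa, and divide each deletion's signal by the parent mean on the same blot. Include a twofold dilution series of the parent pellet to keep readings in the linear range. Call a region dispensable if the ratio is near one and its lower confidence limit exceeds a margin chosen beforehand, such as half the parent yield.

Use lysate Gag, normalized to total protein, to explain any shortfall. The call itself should rest on pellet yield, because dividing by cellular Gag would cancel the very loss of expression that a backbone deletion might cause.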